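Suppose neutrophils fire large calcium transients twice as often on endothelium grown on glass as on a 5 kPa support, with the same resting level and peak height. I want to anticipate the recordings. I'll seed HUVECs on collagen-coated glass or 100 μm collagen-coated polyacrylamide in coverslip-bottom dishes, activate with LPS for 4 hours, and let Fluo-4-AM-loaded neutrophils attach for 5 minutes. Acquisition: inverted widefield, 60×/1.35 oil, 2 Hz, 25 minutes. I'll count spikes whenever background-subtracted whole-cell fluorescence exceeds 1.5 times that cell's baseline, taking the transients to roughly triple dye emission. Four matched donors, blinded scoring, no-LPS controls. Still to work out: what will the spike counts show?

The counts should show about twice as many spikes per cell on glass as on the 5 kPa gel over the 25 minutes, with similar peak heights relative to baseline. Individual cells will vary, so the ratio will be clearest in the paired donor means.

A transient that triples emission clears the 1.5-fold threshold comfortably, and 2 Hz sampling gives multiple frames across an event lasting several seconds. Could looking through the gel hide spikes and exaggerate the difference? Polyacrylamide is transparent and mostly water, although focusing an oil objective through 100 μm of it will make the image somewhat dimmer and softer. That loss scales a cell's baseline and peak alike, so it cancels in the background-subtracted ratio, and a whole-cell measurement needs little fine detail. To pull a threefold rise down to 1.5-fold, unsubtracted background would have to reach three times the cell's resting signal, far more than this blur should contribute.

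Spikes will therefore be detected about equally well on both supports, and the counts will reflect the real twofold difference in firing.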